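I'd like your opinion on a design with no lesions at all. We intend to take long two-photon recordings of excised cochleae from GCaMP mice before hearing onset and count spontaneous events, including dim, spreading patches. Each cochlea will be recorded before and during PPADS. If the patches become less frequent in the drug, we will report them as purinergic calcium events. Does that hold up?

Patches like these can arise from the tissue itself, because young mouse cochlea can brighten spontaneously under two-photon imaging without any indicator. PPADS reduces that activity too, so your drug result would fit either source.

Record about three age-matched, indicator-free animals with the same settings and recording length. Run your event detector on them and compare raw fluorescence changes with those in GCaMP tissue. If their brightening is negligible, keep your design. If it is appreciable, include them with and without PPADS, and count as calcium only the clear excess in verified expressing cells.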